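Seeing small tumours, a hasty reader might decide that a mouse melanoma line is inherently feeble. Yet B16F10 cells that have been crowded in the dish blacken and form tumours poorly despite high viability, probably because they have matured. Living cells bring their past to an assay, however uniform the assay is.

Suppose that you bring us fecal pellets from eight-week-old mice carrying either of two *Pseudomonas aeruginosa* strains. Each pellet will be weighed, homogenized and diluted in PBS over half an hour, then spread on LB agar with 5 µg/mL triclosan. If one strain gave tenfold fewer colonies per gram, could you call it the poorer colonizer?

Here too a holding period precedes a demanding test, and it can leave cells alive but less able to perform. The buffer corresponds to the crowded dish, and colony formation to tumour growth. Equally good colonizers could therefore look different.

For unknown reasons, about 30 minutes in PBS can stop viable *P. aeruginosa* from forming colonies on LB-triclosan. One strain may be undercounted twentyfold in feces while another is unaffected, so your conclusion would be unsafe. Unlike the melanoma cells, these bacteria needn't be discarded. Plate the PBS homogenates on Vogel–Bonner minimal agar without triclosan, include uninoculated pellets to check background, and compare the strains on those counts.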